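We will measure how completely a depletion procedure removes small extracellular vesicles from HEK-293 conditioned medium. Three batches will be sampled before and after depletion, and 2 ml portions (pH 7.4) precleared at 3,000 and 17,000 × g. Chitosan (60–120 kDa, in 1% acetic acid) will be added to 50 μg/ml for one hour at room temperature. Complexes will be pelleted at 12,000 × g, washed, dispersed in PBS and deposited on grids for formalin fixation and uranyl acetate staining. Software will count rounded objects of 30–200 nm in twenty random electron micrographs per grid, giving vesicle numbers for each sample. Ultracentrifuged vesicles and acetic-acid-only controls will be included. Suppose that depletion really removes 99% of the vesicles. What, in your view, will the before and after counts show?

Let's follow what each addition does. The preclearing spins lose some vesicles, but probably similar fractions before and after depletion. Chitosan is meant to capture the rest, yet it stays dissolved because acid protonates its amines, whose pKa is about 6.5. At pH 7.4 it loses most of that charge and tends to precipitate, also complexing with phosphate and proteins. It needs no vesicles to form material that pellets at 12,000 × g. Washing and dispersing in PBS won't dissolve that material, and after drying and staining it can include rounded particles of 30–200 nm, which our software will count.

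Could there be enough to matter? We add 100 μg of chitosan per portion. Roughly, if just 1% becomes 100 nm particles, we have two billion objects. If we start with roughly one to ten billion vesicles, only ten to a hundred million survive depletion. The background could therefore swamp the survivors and rival the starting count.

Residual PBS can also precipitate uranyl ions, although water rinses largely prevent that. The chitosan background is harder to spot, because neither acetic acid alone nor ultracentrifuged vesicles show what chitosan forms by itself.

We should expect the after counts to stay well above 1% of the before counts, possibly showing little decline, so successful depletion will look incomplete. We need chitosan carried through the entire procedure in unconditioned, vesicle-free medium to reveal this background, though subtracting it is unlikely to resolve a 1% remainder. To measure depletion, we should omit chitosan and compare ultracentrifuged or size-exclusion fractions by CD9, CD63 or CD81 immunoassay, using a dilution series to confirm that 1% is detectable.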